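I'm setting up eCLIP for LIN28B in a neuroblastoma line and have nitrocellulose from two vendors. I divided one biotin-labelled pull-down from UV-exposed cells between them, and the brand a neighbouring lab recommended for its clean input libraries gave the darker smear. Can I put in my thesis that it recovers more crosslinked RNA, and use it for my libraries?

Hold that claim until you add a matched no-UV pull-down on both brands. Membranes differ in how much non-crosslinked RNA they trap, and one with cleaner inputs may trap more. Measure the excision area at the same unsaturated exposure, subtract local background, and divide no-UV by UV signal. Limited evidence suggests a share near one tenth, sometimes one fifth or higher. Even a high share seldom shifts eCLIP enrichment much. Before rejecting either brand, check whether their libraries' enrichments over input agree as closely as replicates do.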